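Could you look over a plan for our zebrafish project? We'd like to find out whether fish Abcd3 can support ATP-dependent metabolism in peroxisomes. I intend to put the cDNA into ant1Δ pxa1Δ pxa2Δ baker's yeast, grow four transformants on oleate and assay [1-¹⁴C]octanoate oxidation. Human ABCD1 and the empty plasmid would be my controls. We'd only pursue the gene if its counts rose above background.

Don't let that decision rest on oleate alone. Human ABCD3 and ABCD2 look inactive in that strain when grown on oleate, yet raise oxidation when grown on ethanol. Your fish protein may do the same, so give it both conditions.

Split every transformant, controls included, between your oleate medium and an ethanol medium. For the latter, use 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, plus supplements, with no oleate or Tween 80. Grow them overnight at 28°C.

Assay equal amounts of washed cells with 10 µM labelled octanoate for an hour, and add the CO₂ counts to the acid-soluble product counts. Judge Abcd3 only against the empty plasmid from the same medium. ABCD1 will tell you that the assay ran properly, but it responds on both media and says nothing about which suits Abcd3.

If both comparisons are flat, check that the protein is made and reaches peroxisomes. If either shows a gain, pursue the gene using that medium.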